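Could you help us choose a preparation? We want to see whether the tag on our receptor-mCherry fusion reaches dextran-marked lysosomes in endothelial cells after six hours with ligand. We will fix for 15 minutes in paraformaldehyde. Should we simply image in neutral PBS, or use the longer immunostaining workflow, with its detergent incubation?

Thanks for the details. You are looking into a compartment that your buffer may not enter, and anything that depends on entry can then give a false negative. Antibiotics can likewise seem ineffective against bacteria inside implanted tubing, probably because tissue plugs keep them out. With GFP, I would permeabilize before believing an empty lysosome, since that tag can remain dark after fixation, possibly from leftover acid.

For acid to hide a tag, though, the tag must be sensitive to it. Yours is mCherry, which fluoresces at lysosomal pH whether or not the PBS gets in. Take the shorter route: fix, rinse, and measure mCherry within the dextran-positive compartments against your usual controls.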